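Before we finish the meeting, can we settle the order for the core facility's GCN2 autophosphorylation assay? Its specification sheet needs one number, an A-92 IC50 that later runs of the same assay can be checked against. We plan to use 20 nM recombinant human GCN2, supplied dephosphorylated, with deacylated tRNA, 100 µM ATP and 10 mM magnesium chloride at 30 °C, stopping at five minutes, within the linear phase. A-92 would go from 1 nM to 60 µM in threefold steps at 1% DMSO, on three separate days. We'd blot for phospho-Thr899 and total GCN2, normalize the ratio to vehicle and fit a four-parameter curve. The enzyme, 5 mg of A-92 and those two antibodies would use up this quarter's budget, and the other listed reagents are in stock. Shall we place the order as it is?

With no money for a second order, what matters is whether these reagents can deliver a repeatable midpoint. Enzyme at 20 nM puts a floor of about 10 nM under the IC50. Assuming a typical A-92 potency of a few hundred nanomolar, that is a small contribution, and a constant one. ATP competition could raise the value, but it would have to exceed about 6 µM before your top dose stopped giving roughly 90% inhibition. That would be around a twentyfold shift, which is unlikely at 100 µM ATP. Dependence on these conditions is harmless anyway, since later runs will share them.

Supplies look comfortable. At roughly 400 g/mol, 5 mg makes about 2 ml of the 6 mM stock you need. Assuming 20 µl reactions and full-length protein, each contains about 75 ng of GCN2, enough to blot, and eleven doses plus controls on three days use only 3 to 4 µg.

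Pre-existing Thr899 phosphate or a reaction that had run to completion could mask inhibition, but you start dephosphorylated and stop in the linear phase. Blots can also compress strong signals, which dividing by total GCN2 won't repair, though that is a matter of loading and exposure and needs no further purchase.

The most serious possibility is that some ATP-competitive inhibitors activate GCN2 at partial occupancy, producing a hump that a four-parameter curve cannot describe. Here tRNA is already stimulating the enzyme, which should leave less room for that, and nothing you've described indicates a hump. Your range would reveal one and should still cover the descending limb, so even then the same reagents would give you a usable half-of-vehicle concentration.

Yes, place the order as it is. I'm fairly confident it will give you a reproducible benchmark. On the first blot, include a short dilution series of the vehicle reaction to confirm that both antibody signals are in their linear range.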